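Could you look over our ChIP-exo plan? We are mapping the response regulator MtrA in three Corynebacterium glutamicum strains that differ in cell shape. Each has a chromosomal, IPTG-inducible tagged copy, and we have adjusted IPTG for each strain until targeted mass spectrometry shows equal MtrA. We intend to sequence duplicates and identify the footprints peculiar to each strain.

A footprint appears where crosslinked protein stops the exonuclease, so it depends on occupancy just as an ordinary ChIP peak does. Occupancy can depend on phosphorylation, which may vary about fivefold among strains your assay calls equal. Both the most and the least phosphorylated strain could therefore lack shared footprints.

First, give every strain a low dose that yields clean signal and another about fourfold greater. Verify that MtrA increases, and process duplicates together with untagged and uninduced controls.

Next, run chilled, unboiled extracts from those cultures on Phos-tag gels, including a heated control. Record the shifted band's share of total MtrA.

Then call footprints with identical criteria, accepting either dose as evidence of sharing while retaining both lists. Interpret each footprint's enrichment across doses alongside phosphorylation, with promoter and non-promoter positions separated. The number of footprints is no measure of activity.

This approach may not transfer to MtrA, since results elsewhere are inconsistent. Before declaring anything strain-specific, test which footprints change when your most phosphorylated strain lacks the kinase MtrB.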